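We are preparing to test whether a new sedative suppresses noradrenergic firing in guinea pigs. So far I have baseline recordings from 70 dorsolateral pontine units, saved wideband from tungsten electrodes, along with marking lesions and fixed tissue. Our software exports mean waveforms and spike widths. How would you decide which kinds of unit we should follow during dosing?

Use the waveforms to find cells whose trough is late for their first phase. The exported widths will confuse these with uniformly slow ordinary spikes, and screening for notches would miss many.

1. Apply the same 0.3–3 kHz filter to every recording, then average the spikes and make the main peak positive.
2. Mark onset consistently. Call the time until the peak falls back through zero D2, and the time from onset until the following minimum D3.
3. Calculate D3/D2, which is the decisive step. Expect about 1.5 for ordinary cells, and shortlist those beyond about 1.7.
4. Recalibrate before dosing. The boundary has only modest support, from rats and glass electrodes, so place yours in the gap between your own ratio clusters. A single cluster gives you no basis for splitting.
5. Stain for tyrosine hydroxylase and retain shortlisted cells whose lesions lie among positive neurons.

The ratio can drift with firing rate, so remeasure it under sedation and rerun the analysis with marginal cells switched. If you need certainty about the transmitter, use juxtacellular labeling.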